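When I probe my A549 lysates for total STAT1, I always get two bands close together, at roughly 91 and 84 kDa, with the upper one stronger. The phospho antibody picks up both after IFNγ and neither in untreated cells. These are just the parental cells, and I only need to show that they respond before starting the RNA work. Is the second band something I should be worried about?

No, that is the normal STAT1 doublet. The 91 kDa band is STAT1α and the 84 kDa band is STAT1β, a splice isoform that lacks the C-terminal transactivation domain and is usually less abundant. Both contain Tyr701, so both are phosphorylated after IFNγ. With your untreated lanes blank, the blot shows that the cells respond.

Label both isoforms in the figure and, if you quantify, box them together for both phospho and total signals. You can go ahead with the RNA work, where IRF1 at two to four hours makes a good positive control.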